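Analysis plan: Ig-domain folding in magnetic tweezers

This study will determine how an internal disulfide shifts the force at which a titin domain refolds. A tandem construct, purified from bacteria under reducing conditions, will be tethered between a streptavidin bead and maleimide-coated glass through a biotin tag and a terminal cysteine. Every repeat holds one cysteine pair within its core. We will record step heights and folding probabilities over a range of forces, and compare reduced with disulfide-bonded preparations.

The bonded group will be prepared with copper, since peroxide alone could leave us comparing two largely reduced samples. Protein cleared of chelator and reductant will receive 1 mM CuCl₂ and 0.3% hydrogen peroxide overnight, at room temperature if 4 °C proves insufficient. An ice-cold treatment with 20 mM TCEP, lasting 30–60 minutes, will restore the tethering thiol without opening well-buried disulfides. Gel filtration will precede coupling. Because these conditions have not been widely tested, a batch will enter the analysis only if most unfolding steps are shorter than those of untreated controls.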